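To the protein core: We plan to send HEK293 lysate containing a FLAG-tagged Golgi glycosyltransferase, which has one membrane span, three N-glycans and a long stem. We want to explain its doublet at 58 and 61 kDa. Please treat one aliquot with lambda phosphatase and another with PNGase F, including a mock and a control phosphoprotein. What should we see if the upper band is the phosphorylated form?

Your design removes two modifications in separate tubes, so each is tested with the other still attached. In that arrangement, whatever remains may disguise a small change in migration or keep an enzyme from its target.

Here the phosphatase meets a transferase that still bears three glycans. The bands may merge as you hope. But you could also see no change with phosphatase, and both bands lowered with their gap intact after PNGase F, even though phosphate makes the whole difference. You might then search the stem for a cleavage that doesn't exist. Evidence for this outcome is thin, and its frequency and mechanism are unsettled.

Because a doublet can withstand each enzyme and yet collapse with both, we recommend a fourth aliquot, however well the control shifts. We would denature it, counter the SDS with nonionic detergent, digest with PNGase F, and then add phosphatase with manganese. All four tubes would share buffers and incubations. Compare PNGase F alone with the double digest, where your hypothesis predicts one band carrying about the summed signal. Please prepare the lysate with protease inhibitors and no phosphatase inhibitors.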